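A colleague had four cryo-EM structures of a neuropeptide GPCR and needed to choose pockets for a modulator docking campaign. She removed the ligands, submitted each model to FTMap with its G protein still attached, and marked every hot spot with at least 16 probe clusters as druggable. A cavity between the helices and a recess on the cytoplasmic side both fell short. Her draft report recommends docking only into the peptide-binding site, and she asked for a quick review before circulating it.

The two pockets should not be rejected on these grounds. The 16-cluster standard comes from soluble proteins. In GPCRs, even intrahelical and intracellular allosteric pockets can bind potent ligands with just 7 to 13 clusters in their main hot spot. The likely explanation is partly that orthosteric and lipid sites draw on the same limited supply of clusters, and a pocket's share may be divided among neighboring spots. That applies whichever instrument supplied the coordinates.

Redo the selection by rank within each structure.

1. Trim each model to its seven-helix domain and rebuild missing side chains, so that probes are not spent on the G protein or artificial holes.
2. Run FTMap and also FTSite, which groups nearby hot spots and ranks by probe-protein contacts.
3. Keep any pocket that holds FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites. This is the most important change.
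4. Before dropping a pocket, add up its adjacent hot spots and keep it if the total ranks in the top three. Start with centers within about 5 Å in one cavity. Support for this step is anecdotal, so inspect each grouping.
5. Accept a pass in any available structure, because counts shift with conformation. Prioritize by count, but set no lower cutoff, as none is validated.
6. Overlay experimentally resolved ligands and lipids to flag their sites, which often rank first.

Test the pipeline on related receptors with known modulators, scoring a hot spot within 5 Å of the deleted ligand as a hit. Widen the rank limit if it misses them, as can happen with deep class C pockets.

The report should call the survivors candidates, since the false-positive rate is unknown. It should also say that modulator-free structures may hide sites, and that neither program can rule out binding on the membrane-facing surface.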